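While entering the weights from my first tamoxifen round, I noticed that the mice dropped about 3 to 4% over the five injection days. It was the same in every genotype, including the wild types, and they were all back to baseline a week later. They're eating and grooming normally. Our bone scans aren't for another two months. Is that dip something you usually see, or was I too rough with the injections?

That dip is normal, and nothing here suggests you were rough. Tamoxifen commonly reduces appetite for a few days, and daily handling and oil injections add a little to that. A loss of 3 to 4% in every genotype with full recovery is mild. Injection injury would more likely show up as individual mice that are hunched, have swollen bellies or keep losing weight.

Keep the same routine next round. Weigh daily during dosing, alternate sides, let the oil reach room or body temperature, and put moist chow on the cage floor for all groups if you want to soften the dip. I'd speak to the vet if a mouse looked unwell or approached 10% loss, or sooner if your protocol requires it.

The brief weight change shouldn't matter to scans in two months. Tamoxifen itself can have lasting effects on bone, particularly increasing trabecular bone in young mice, so make your main comparison with Cre-negative littermates of the same sex given the same doses at the same age.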